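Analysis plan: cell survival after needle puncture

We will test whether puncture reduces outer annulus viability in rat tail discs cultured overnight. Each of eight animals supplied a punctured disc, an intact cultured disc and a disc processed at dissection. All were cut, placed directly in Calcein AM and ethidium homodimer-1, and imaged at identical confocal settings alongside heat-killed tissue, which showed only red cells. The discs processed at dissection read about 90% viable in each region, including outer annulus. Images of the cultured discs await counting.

We will count the existing images as they are. Direct staining becomes misleading when calcein fails to label living cells in dense matrix while ethidium continues to label dead ones. That failure makes even fresh outer annulus look largely dead, and it calls for collagenase treatment before staining. Here, fresh outer annulus went through the same procedure and read about 90%, so living cells are being detected and digestion is unnecessary.

An observer blinded to treatment will count at least three fields per piece, excluding margins damaged during dissection. Viability will be 100 × green/(green + red). Fields will be pooled to give one value per region per disc.

The primary outcome is the difference in outer annulus viability between punctured and intact cultured discs from the same rat. We will report the mean paired difference with its 95% confidence interval, using the animal as the unit of replication. Nucleus and inner annulus are secondary outcomes. A reduction in punctured discs will be interpreted as real cell death associated with the injury.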